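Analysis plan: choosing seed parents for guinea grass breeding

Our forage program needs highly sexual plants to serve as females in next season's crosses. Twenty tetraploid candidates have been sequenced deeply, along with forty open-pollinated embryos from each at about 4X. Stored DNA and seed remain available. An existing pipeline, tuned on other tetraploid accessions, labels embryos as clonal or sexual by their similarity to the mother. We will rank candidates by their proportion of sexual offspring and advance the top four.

We will rank no candidate until her own DNA has been through the embryo workflow, as three independent 4X libraries. Certain genotypes disagree with their own deep sequence far more than relatives do under identical conditions. The existing pipeline could call such a plant's clones outcrossed, putting an apomict at the top of our ranking and wasting a crossing season.

Replicates will be scored separately at maternal homozygous and heterozygous sites, then plotted by candidate. Plants that agree with the pool will share cutoffs. Any low-scoring group will receive its own, fitted by fifth-percentile quantile regression with coverage tested as a predictor. Where known clones are lacking, we will lower the heterozygous cutoff by the fifth-percentile gap between ordinary replicates and known clones.

Sexual fractions will then be calculated, bearing in mind that each cutoff rejects about 5% of true clones. Embryos resembling their mother's replicates will not count as outcrossed.

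Because a cutoff based on few libraries is uncertain, the four finalists and any separately modeled plants will be checked against cytometric embryo-to-endosperm ratios from the same harvest.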